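Calipers are used to enrol mice once their cheek tumors reach a set size. Because the reading includes the surrounding muscle, animals with almost no tumor can qualify, and blinding the measurer does not stop it.

Nitrite is used to tell when bacteria supplied with nitrate start degrading benzene. In very dilute communities it can rise too soon, probably as other members consume added vitamins. Each threshold can be crossed by something other than its target.

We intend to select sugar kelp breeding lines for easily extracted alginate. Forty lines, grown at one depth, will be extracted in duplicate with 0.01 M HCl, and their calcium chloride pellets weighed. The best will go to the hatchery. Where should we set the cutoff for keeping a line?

A weight cutoff can be crossed in the same way, with co-precipitated solids supplying the muscle's bulk or the premature nitrite. It could select for fucoidan release while discarding good alginate lines.

Calcium pellets from this weak acid may be mostly non-alginate, with fucose outweighing mannuronic acid, and can overstate yield severalfold or worse. Some alginate may miss the pellet altogether. Set the cutoff only after these steps.

1. Collect, wash, dry and weigh each line's calcium pellet and a subsequent ethanol precipitate.
2. Hydrolyse both, including a known alginate for recovery, and measure mannuronic and guluronic acids.
3. Multiply each solid's mass by its corrected uronic acid fraction and by 0.907.
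4. Add the two amounts, divide by dry kelp mass, and rank the lines on that figure.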